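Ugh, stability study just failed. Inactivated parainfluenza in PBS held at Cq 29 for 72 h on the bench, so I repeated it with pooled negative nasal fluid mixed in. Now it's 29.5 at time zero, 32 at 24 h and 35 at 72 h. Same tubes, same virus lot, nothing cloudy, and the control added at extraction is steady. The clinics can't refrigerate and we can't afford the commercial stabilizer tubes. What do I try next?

Try tubes prefilled with proteinase K in water, alongside homemade guanidine lysis buffer. Nasal RNases are the likely culprit, and your steady control argues against inhibition or poor extraction. The protease should digest them from collection onward, though protection needs confirming for parainfluenza.

1. Prefill tubes with 1 mL of 0.4 mg/mL proteinase K in nuclease-free water. They keep about two weeks at room temperature.
2. Make 4 M guanidine thiocyanate, 50 mM Tris at pH 7.5, 20 mM EDTA and 1% Triton X-100, or use your kit's guanidine lysis buffer.
3. Add 50 µL of spiked nasal pool to 1 mL of each.
4. Test triplicates at 0, 24 and 72 h alongside PBS, including your hottest clinic temperature. Aim for under one cycle of drift, and compare time zero values to confirm extraction compatibility.

Clinics must swab before touching either liquid and keep bleach away from guanidine, as mixing releases toxic gas. If neither suits, test dried swabs with desiccant. Confirm with real positives, since inactivation can make virions leakier.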